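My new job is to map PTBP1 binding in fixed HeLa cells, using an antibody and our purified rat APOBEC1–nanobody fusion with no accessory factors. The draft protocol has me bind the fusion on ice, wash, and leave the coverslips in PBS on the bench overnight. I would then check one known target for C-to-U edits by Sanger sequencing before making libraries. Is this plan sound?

The overnight step worries me. These fusions can lose every Sanger-detectable edit at 25 °C or in only 75 mM NaCl, and bench-top PBS is both cool and saltier than that. I can bind in cold PBS, though I shouldn't assume it shuts the enzyme off entirely. Not every lab sees the same limits, so I'll run side reactions at 75 and 150 mM, at 25 °C in low salt, and without enzyme. For the main coverslips, I'll wash twice into buffer with 20 mM NaCl and incubate for 16 hours at 37 °C.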